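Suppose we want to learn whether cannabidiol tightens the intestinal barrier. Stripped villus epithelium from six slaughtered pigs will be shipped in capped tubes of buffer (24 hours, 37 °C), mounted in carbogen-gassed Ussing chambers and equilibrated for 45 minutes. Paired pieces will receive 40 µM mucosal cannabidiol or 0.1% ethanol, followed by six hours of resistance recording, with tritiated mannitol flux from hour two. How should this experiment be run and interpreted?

Your resistance reading reflects ion movement through the whole mounted piece, and mannitol crosses any available leak. Both will give numbers whether or not the cells are alive, so the shipping step matters most.

Villus epithelium consumes oxygen rapidly and starts sloughing within an hour or so of warm ischaemia. Capped tubes at 37 °C will run out of oxygen early while gut bacteria multiply. After 24 hours, I would expect extensive cell death and denuded villi, which 45 minutes of carbogen cannot reverse. Pairing won't help, because both pieces will be damaged. You would most likely see low resistance, high mannitol flux and no cannabidiol response, even if it tightens healthy epithelium.

I would change the transport before running this. Collect tissue immediately after slaughter, carry it in ice-cold oxygenated Krebs buffer, and strip and mount it within about one to two hours. Otherwise, move the chambers closer or use pig organoid monolayers. Confirm viability with glucose- or forskolin-evoked short-circuit current and histology, and check that vehicle-treated pieces last six hours, shortening the run if necessary. Only in responsive tissue would higher resistance together with lower mannitol flux than the paired vehicle indicate a tighter or better-preserved barrier.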